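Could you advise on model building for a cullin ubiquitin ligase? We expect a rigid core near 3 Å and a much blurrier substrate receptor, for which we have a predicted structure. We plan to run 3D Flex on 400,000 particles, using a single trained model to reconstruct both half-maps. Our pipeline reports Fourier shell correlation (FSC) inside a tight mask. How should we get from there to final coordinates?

Start with the fact that your halves will pass through the same fitted step. Agreement is persuasive only when no single weakness could produce it on both sides. Fly geneticists meet this when RNA interference and somatic CRISPR both yield sickly adults, although inherited null mutants are healthy. Almost any insult sickens a fly, so the two methods possibly agree through artifacts that look alike.

Your link is more direct, since the deformation model may write correlated noise into both maps. After 3D Flex, spurious high-resolution correlation can appear without a mask while the tightly masked curve looks perfect, probably because background noise has been overfitted. You could end up refining against detail you have no grounds to trust.

Run a conventional gold-standard focused refinement of the same particles too. For each reconstruction, plot masked and unmasked FSC from unfiltered half-maps through to Nyquist. If the flexible map's unmasked curve is clean and its density better, refine against it to its local resolution. If it alone has a raised tail, use it only for the receptor, low-pass filtered to that region's resolution and clearly coarser than where the tail begins. Fit your prediction with distance restraints, then refine the whole ligase against the focused map with reference restraints retained.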